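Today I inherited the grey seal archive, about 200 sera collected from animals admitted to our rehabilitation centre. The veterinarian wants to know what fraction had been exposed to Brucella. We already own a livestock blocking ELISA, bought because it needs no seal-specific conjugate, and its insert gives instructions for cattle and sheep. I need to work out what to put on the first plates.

Each reading arises when serum prevents the kit's antibody from binding antigen, which reduces the colour. Brucella antibodies do that, but other components of concentrated serum may too, so copying the cattle instructions could make unexposed seals look positive. In dolphins, livestock dilutions can mislabel up to about a quarter of negatives. The provisional remedy there is 1:20 with the INgezim kit, but I cannot assume it transfers to seals.

My first plates must therefore be a titration. I need sera from culture-confirmed seals, plus dozens from captive seals without wild contact or suggestive illness and with previous negative tests. Our admissions do not qualify as negatives.

I will run duplicates at 1:5, 1:10, 1:20 and 1:40, then plot inhibition, calculated as 100 × (1 − sample optical density / negative control optical density). Among dilutions that leave every negative below the cut-off, I want the one catching the most infected seals, because overdiluting loses real responses. I will seek independent sera to check it and report confidence intervals. Then I can thaw the archive.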